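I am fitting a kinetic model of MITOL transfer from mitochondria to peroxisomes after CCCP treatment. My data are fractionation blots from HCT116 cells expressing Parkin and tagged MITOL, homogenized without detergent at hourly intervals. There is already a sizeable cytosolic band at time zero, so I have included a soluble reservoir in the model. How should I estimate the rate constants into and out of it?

Repeat the harvests with 10 µM NMS-873 in ice-cold lysis buffer before fitting anything. Your reservoir may have formed after homogenization, because MITOL's four transmembrane helices do not prevent substantial detachment, possibly driven by p97. NMS-873 inhibits p97, so pretreating cultures would block genuine transfer.

Centrifuge each postnuclear sample at 3,000 × g for mitochondria-rich material, then at 100,000 × g for peroxisome-rich material, saving the supernatant. Process vehicle controls alongside, as nobody can yet credit the drug separately from the spins. Subtract no fixed loss, and retain the reservoir only if microscopy of intact cells supports it.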